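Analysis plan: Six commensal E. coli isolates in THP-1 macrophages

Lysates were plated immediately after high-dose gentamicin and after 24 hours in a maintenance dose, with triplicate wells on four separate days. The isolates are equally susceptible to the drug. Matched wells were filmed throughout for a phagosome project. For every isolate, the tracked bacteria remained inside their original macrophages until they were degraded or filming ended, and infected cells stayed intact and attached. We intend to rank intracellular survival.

A quick ranking of the raw 24-hour counts would confuse uptake with survival, because an isolate that enters in greater numbers can finish ahead despite being killed faster. Each isolate will therefore be compared with its own baseline.

A further error arises in such assays when live bacteria leave macrophages and die in the surrounding gentamicin, making frequent leavers appear easily cleared. Measuring that loss takes a short antibiotic-free interval and supernatant plating. Here, however, the films cover all six isolates for the whole incubation and show the bacteria staying inside attached cells. That route of loss is absent, so we will use the standard lysate analysis without additional wells.

1. We will convert each countable plate to colony-forming units per well by multiplying colonies by the dilution factor and by the ratio of lysate volume to plated volume.
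2. We will flag wells with no colonies as below the detection limit. Any estimate that depends on them will be reported as a bound.
3. We will average the triplicates for each isolate, day and time point, obtaining the baseline count, L0, and the final count, L.
4. We will calculate retention, L/L0, within each day and take its base-ten logarithm. The four days are the independent replicates.
5. We will fit log retention with isolate as a factor and day as a block, inspect the residuals, and use Tukey's adjustment for pairwise comparisons.
6. We will rank isolates by geometric mean retention and show 95% confidence intervals and individual daily values. Pairs that the data cannot separate will be described as unresolved.
7. We will tabulate L0 separately so that readers can see differences in uptake.

Retention below one will be read as net intracellular killing, and retention above one as net replication. Conclusions will apply to this cell line over 24 hours.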